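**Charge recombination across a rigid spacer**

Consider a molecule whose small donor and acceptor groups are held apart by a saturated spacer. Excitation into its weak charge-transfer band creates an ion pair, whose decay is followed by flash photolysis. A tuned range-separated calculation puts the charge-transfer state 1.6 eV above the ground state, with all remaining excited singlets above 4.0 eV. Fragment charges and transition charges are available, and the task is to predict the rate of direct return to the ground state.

The choice of treatment depends on what surrounds the charge-transfer state. When local excitations lie within a few tenths of an electronvolt, mixing can make pairwise recombination couplings tens of times too large, or even a hundred times. All the low-lying states, including the ground state, must then be treated together. Neither a distant ground state nor a fairly pure ion pair rules this out.

In this molecule, however, the nearest other excited singlet is at least 2.4 eV away. There are no close neighbors to mix with, and ordinary two-state fragment charge difference is appropriate. Form the donor-minus-acceptor charge matrix Δq for the ground and charge-transfer states, set ΔE = 1.6 eV, and evaluate

|V| = |ΔE Δq₁₂| / √[(Δq₁₁ − Δq₂₂)² + 4Δq₁₂²].

Insert V into the Marcus–Levich–Jortner expression, which assumes weak coupling and localized states. Take the driving force from relaxed geometries with state-specific solvation.

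Published experience of where pairwise treatment fails is mixed. As with any calculated rate, check the prediction against the observed decay, allowing for its sensitivity to driving force and reorganization energy.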